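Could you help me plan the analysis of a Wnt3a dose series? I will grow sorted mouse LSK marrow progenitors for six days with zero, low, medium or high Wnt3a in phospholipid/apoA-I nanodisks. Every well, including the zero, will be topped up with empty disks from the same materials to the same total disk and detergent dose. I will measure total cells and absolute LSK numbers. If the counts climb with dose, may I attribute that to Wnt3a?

Yes, you may. Attribution becomes a problem when the amount of carrier changes along with the cargo, as when loaded disks are compared only with buffer. Empty disks raise total and absolute LSK counts over six days in these cultures, even without a measurable β-catenin rise at 24 hours.

Your top-up gives every well the same carrier exposure, leaving Wnt3a as the only variable. Run the series as planned, plot both counts against dose, and credit consistent increases over the zero-dose wells to Wnt3a.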